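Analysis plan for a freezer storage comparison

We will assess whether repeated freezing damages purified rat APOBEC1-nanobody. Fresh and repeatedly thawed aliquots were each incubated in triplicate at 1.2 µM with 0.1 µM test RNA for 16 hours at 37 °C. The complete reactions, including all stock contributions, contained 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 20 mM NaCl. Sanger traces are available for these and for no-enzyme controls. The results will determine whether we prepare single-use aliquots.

Weak editing can misrepresent protein quality when reactions are salty or cool. This fusion may give no Sanger signal at 75 mM NaCl or 25 °C, and storage buffer alone can supply that much salt. Here, every reaction had 20 mM NaCl in total and ran at 37 °C. Those conditions support activity and were identical between groups, so we will compare the traces directly, without adjusting or repeating the reactions.

We will calculate T/(C+T) from sense-strand peak heights at a fixed set of unpaired cytosines following A or U. No-enzyme traces will define background, and values below roughly 5–10% will be reported as undetected. We will average sites within each reaction and report the difference between groups with its uncertainty.

Editing near 25% will count as normal activity. A consistent reduction in thawed aliquots will be read as storage damage and will justify single-use tubes.

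Salt tolerance reports are mixed across laboratories, so anyone adapting this plan should check their own construct. Our fresh aliquots provide that check for the buffer used here.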